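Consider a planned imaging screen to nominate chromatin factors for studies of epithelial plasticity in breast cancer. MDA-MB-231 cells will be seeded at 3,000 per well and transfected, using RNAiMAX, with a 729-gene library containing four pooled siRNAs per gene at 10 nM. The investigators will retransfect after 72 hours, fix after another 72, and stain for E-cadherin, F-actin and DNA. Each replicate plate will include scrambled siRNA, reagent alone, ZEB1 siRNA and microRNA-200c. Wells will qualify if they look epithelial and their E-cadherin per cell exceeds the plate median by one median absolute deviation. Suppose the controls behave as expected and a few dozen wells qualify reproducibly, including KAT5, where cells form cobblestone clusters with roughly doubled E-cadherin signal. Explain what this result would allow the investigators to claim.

The investigators could nominate KAT5 and the other qualifying genes as candidate regulators of the mesenchymal state in MDA-MB-231 cells. They could say that these siRNA pools reproducibly induce epithelial features, but not yet that loss of each named gene is responsible.

The controls show that transfection works and that the assay detects an epithelial shift. A cutoff of one median absolute deviation is permissive on its own, but requiring epithelial morphology and reproducibility makes chance hits much less likely. KAT5 is a good candidate because cobblestone clustering and doubled E-cadherin together fit the expected change.

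Could an siRNA in that pool be silencing something else? This is a real possibility, since siRNAs can repress transcripts through short seed matches, as microRNAs do, and partial repression of ZEB1 could give this very appearance. Pooling four sequences at 10 nM reduces the risk without removing it. Replicates would repeat such an effect, and scrambled siRNA would not reveal it. Some hits may therefore prove false, but that is compatible with the screen's purpose of turning 729 genes into a shortlist for study.

To advance from nominating KAT5 to saying that it maintains the mesenchymal state, they would need to reproduce the phenotype with at least two individual siRNAs that demonstrably deplete it, and then confirm it by CRISPR interference or rescue with siRNA-resistant KAT5.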